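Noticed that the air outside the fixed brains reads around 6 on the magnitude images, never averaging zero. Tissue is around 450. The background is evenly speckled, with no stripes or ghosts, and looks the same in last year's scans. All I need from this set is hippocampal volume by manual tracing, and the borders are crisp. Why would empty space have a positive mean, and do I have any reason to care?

That's the normal noise floor, and it won't affect your tracing. The scanner records real and imaginary components, each with noise that averages zero. The magnitude image takes the square root of their summed squares, which can't be negative, so even empty space has a positive mean.

For a single receive channel, that background follows a Rayleigh distribution, with a mean about 1.25 times the underlying noise standard deviation. Your 6 implies noise of about 4.8 and a tissue signal-to-noise ratio of around 90. Array coils change the arithmetic, but the bias at a signal of 450 is still negligible. Even speckle that matches last year's scans is what a healthy system produces.

The floor would matter only if you later measured signals close to it, such as:

- Late echoes in T2 or T2* fits, where it lengthens the apparent relaxation time.
- Heavily diffusion-weighted images, where it lowers the apparent diffusivity.

There's no need to subtract or filter anything. With crisp borders, just keep your window settings and anatomical rules consistent across brains and trace them as they are.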